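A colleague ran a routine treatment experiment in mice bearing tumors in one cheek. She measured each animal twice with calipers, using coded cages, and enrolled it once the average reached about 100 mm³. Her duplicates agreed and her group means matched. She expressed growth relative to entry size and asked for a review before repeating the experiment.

Some enrolled mice may have had almost no tumor. At that size, calipers can capture mostly cheek muscle, which neither coding nor duplication removes. Her groups may be unbalanced, and inflated baselines shrink her ratios, so she should drop them.

Next time, she should scan before allocation, automatically subtracting the mirrored healthy side on CT to obtain tumor volume. She should enroll above the floor found in tumor-free mice and randomize within imaged-size blocks. Lacking a scanner, she should randomize on a fixed day and compare later absolute volumes without fold-change.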